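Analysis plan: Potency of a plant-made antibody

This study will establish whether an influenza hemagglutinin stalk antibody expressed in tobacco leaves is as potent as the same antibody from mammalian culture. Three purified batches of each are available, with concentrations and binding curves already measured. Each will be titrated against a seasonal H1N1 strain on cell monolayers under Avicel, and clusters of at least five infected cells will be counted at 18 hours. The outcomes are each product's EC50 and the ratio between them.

Every counted cluster reflects both entry and subsequent spread, and stalk antibodies can inhibit either. Both products will therefore remain in the overlay at full final concentration, since exposure that ends with adsorption could inflate EC50s roughly tenfold. We will fit 100 × (1 − treated foci / untreated foci) against log concentration and compare the products under continuous exposure. Because evidence on timing is sparse, each will also undergo overlay-only and washout exposure in triplicate. Later runs will omit preincubation only if overlay-only and continuous EC50s agree within replicate variation.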